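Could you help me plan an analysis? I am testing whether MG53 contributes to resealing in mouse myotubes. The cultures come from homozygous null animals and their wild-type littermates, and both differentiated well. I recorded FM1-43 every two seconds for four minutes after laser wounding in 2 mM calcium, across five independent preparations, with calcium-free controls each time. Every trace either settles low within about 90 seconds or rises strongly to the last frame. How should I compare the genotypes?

Your dye recordings are enough for this comparison. Short traces become troublesome after partial knockdown, when about half can be unclassifiable, probably because residual protein differs among cells. The remedy there is to map myotubes on gridded dishes and score which remain an hour later. Annexin shRNA may also need to be added after differentiation begins, so that the cells can fuse.

Your null cultures have no MG53 to vary, they formed myotubes, and every trace has a clear shape. Use the standard analysis.

1. Subtract background and express each trace relative to its signal before wounding.
2. Set boundaries from wild-type cells with and without calcium. Results are mixed between labs, so check that your own controls separate in each preparation.
3. With genotype hidden, label low plateaus repaired and large continuing rises unrepaired.
4. Divide unrepaired cells by all wounded cells for each genotype and preparation.
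5. Compare those fractions using preparations as the replicates, and show the individual curves.

Describe the result as resealing during the first four minutes after injury.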